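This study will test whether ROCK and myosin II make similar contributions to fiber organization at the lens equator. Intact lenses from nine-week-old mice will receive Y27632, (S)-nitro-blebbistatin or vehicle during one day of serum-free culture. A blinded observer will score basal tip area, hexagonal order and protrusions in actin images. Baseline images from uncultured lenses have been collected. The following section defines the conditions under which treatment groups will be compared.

All groups will receive 1 ng/mL FGF2. Explant differentiation doses are unsuitable because even 5–25 ng/mL tightens packing and further reduces protrusions, potentially obscuring treatment differences. Since dosing evidence is limited, analysis will proceed only if vehicle lenses resemble baseline in both the hexagonal and lamellipodial zones. Otherwise, we will repeat the cultures using the best match among 0, 0.5, 1 and 5 ng/mL. Subject to toxicity checks, nitro-blebbistatin will be used at 40 µM and Y27632 at 50 µM, because fibers become abnormal at 50 and 100 µM, respectively.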